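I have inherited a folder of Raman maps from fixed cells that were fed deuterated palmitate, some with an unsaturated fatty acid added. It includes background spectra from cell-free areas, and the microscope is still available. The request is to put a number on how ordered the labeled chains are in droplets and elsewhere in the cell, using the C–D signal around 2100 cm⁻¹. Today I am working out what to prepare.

The natural calibration would be palmitic acid-d31 blended with oleic acid, but that series can miss palmitate-loaded droplets altogether. Its band does change with ratio, which makes it look usable. The spots become uneven as palmitic acid increases, probably from incomplete mixing, and retreating to the liquid blends leaves me with nothing as narrow and low in wavenumber as an ordered droplet.

I need DPPC-d62 and unlabeled DOPC. Although droplets are mostly neutral lipid, these phospholipids cover nearly all the band shapes I expect, with palmitate-loaded droplets close to DPPC-d62 alone.

1. I will mix them in chloroform at x = DOPC/DPPC-d62 from 0 to 8, every 0.5, and dry spots on calcium fluoride.
2. I will record about ten positions per spot at room temperature, checking that they agree and that the series reproduces droplets from both treatments.
3. I will crop to 2000–2300 cm⁻¹, remove the slope and normalize. Regressing intensity on x at each wavenumber, with piecewise cubic Hermite polynomials knotted at 0, 2, 4, 6 and 8, gives me y(x).
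4. After masking weak pixels, I will fit αy(x) + βb + γν + δ by least squares. Here b is the measured background, ν is wavenumber, and neither α nor β may be negative.
5. I will examine residuals, particularly at zero. Droplets peaking below pure DPPC-d62 get reported as out of range, since the fit probably exaggerates their disorder.

If gauche/trans ratios are wanted, I can simulate matching bilayers and fit p + rxⁿ/(q + xⁿ), assuming conformation governs band shape. That curve levels off, so high values of x are barely distinguishable.

My report will call x an order index and make no claim about composition or viscosity. Support for these references rests mainly on overlays in fixed HeLa cells, so my own replicates must set the tolerances.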